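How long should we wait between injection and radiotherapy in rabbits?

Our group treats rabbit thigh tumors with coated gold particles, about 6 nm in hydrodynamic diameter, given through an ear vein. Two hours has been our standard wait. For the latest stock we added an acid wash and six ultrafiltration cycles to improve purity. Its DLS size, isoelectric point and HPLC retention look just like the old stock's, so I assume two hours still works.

Measure new blood and tumor curves, and choose a wait at which gold has largely left the blood and surrounding muscle but remains high in the tumor. Test both stocks at the treatment dose, with at least three rabbits per point at 1, 2, 4 and 24 hours and 7 days. Include kidney, liver, spleen and everything in the field, and add samples if the decline falls in a gap.

Your extra cleanup may have discarded the smallest, most readily excreted particles. So close to the renal cutoff, that could leave plenty of gold in healthy tissue's vessels at two hours. None of your three checks excludes this, and DLS favors large particles so strongly that a nanometer or two can go unnoticed.

Also compare the stocks by Taylor dispersion with ICP-MS. Fit summed Gaussians to distinguish fragments, then compute D = r²t/(24σ²) and diameter = kT/(3πηD). Here r is capillary radius, t mean elution time, σ² temporal variance, kT thermal energy and η viscosity. The size explanation is unproven and comes from mice, so you need the rabbit curves either way.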